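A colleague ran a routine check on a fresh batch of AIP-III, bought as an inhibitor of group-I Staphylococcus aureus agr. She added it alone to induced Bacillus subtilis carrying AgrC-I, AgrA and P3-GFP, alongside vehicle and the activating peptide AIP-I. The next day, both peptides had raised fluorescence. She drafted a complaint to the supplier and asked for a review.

Most people would replace the batch, but good AIP-III does this too. In B. subtilis, expect about 70% of the AIP-I response, within a window that basal AgrA activity can narrow to roughly twofold. Neither the direction nor the size can be assumed to hold in S. aureus.

She should hold the complaint and compare AIP-I alone with AIP-I plus increasing AIP-III. A decrease would indicate partial agonism here, though it may be hard to see. The deciding test is whether the batch inhibits a group-I S. aureus reporter.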